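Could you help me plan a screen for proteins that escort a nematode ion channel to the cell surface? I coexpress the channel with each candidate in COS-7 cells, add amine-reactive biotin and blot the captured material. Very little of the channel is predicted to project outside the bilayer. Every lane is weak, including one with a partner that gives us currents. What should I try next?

Your bands arise when biotin attaches to accessible extracellular amines, mainly lysines, so a channel lacking them can arrive almost undetected. Look for exposed lysines in your construct's structural model, and compare labeling in the current-producing condition against an ER-retained control. If either check fails, screen by confocal imaging of channel-mCherry with EGFP-CAAX. For each cell, sum marker intensity where both signals pass threshold and divide by total above-threshold marker intensity. Pursue large, repeatable increases, since fine ranking is unvalidated, and verify them by plasma membrane fractionation against the retained control.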